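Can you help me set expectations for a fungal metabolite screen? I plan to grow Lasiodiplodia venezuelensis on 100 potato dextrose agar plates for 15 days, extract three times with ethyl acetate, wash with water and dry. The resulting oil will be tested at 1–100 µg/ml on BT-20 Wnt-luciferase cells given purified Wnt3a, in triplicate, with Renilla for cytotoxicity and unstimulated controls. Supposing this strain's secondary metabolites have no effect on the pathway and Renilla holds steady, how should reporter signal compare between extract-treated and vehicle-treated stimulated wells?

Let's imagine we end up chasing a false hit: firefly drops, Renilla holds and the unstimulated wells look normal. What could those controls miss? They would miss something that acts on the added Wnt3a itself. Ethyl acetate brings along triglycerides, fatty acids and sterols, a water wash leaves them in the oil, and Wnt3a carries a lipid that it needs for binding Frizzled. In principle, then, extract lipid could trap the ligand or alter the membranes that receive it.

Now we size that up. To fake a convincing hit, the lipid would have to remove something like half the effective Wnt activity while sparing the cells. Assuming ordinary medium with 10% serum, we already have a few milligrams per millilitre of albumin and roughly tens of micrograms per millilitre of lipid. At 1 to 10 µg/ml, the extract adds little to that pool. At 100 µg/ml it could rival it, but associating with lipid does not necessarily inactivate Wnt3a, which signals well from liposomes and lipoprotein carriers. A fatty acid load heavy enough to disrupt membranes would also tend to lower Renilla. We might get a small shift at the top dose, especially if the medium is serum-free or turns cloudy, but strong inhibition across the series is unlikely.

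The other gap is direct inhibition of firefly luciferase, since Renilla is a different enzyme and the unstimulated signal may be too low to show a drop. That needs a sufficiently potent inhibitor in the mixture, and nothing here points to one. It is worth checking with constitutive firefly if a hit appears, but it doesn't change our expectation.

With inactive metabolites and steady Renilla, we should see about the same signal in extract-treated and vehicle-treated stimulated wells. Both should sit well above the unstimulated baseline, with normalised activity near 100% of vehicle and no substantial dose-dependent decline.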